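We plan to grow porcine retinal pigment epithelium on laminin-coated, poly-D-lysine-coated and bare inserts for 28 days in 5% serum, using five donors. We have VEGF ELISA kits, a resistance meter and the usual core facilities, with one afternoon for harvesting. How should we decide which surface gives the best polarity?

Your treatment sits between the cells and one of the compartments you could sample. Whenever a signal must cross the thing being compared, the reading may reflect its journey as much as its source, especially if little time is allowed.

Here, basally secreted VEGF has to pass the coating, which may retain some, although that explanation is untested. A four-hour basal:apical ratio can look flat on laminin and reversed on poly-D-lysine even in polarized cells, so an afternoon's collection could wrongly favor bare inserts.

Rank by the position of the membrane protein bestrophin-1 (BEST1) instead. Fix in 4% paraformaldehyde for 30 minutes, cryoprotect in sucrose, and stain 10 µm frozen cross-sections. Divide basolateral fluorescence per unit signal area by the apical equivalent; values above one indicate correct polarity. Compare the means across your five donors, and keep VEGF as supporting evidence only.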